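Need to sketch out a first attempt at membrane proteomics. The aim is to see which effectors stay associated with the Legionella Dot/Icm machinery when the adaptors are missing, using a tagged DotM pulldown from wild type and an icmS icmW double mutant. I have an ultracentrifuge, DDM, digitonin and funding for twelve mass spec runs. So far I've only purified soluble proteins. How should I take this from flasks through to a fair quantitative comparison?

I'd use label-free quantification with three independent cultures each of tagged wild type, tagged mutant and both untagged parents. The main trap is that DotL, which stabilises your DotM bait, is degraded in stationary phase without IcmS, mimicking effector loss even in phase-matched cultures. Your double mutant probably does the same, so first blot a growth series for both proteins and choose the latest point where levels still match wild type, likely late exponential phase. Many effectors only appear near stationary phase, so check that a known one is detectable by then.

- Tag DotM chromosomally and confirm that the tagged wild type still grows intracellularly.
- Harvest 0.5 to 1 litre per sample. Lyse by French press or sonication in 50 mM Tris pH 7.5, 150 mM NaCl, DNase and protease inhibitors, keeping everything cold.
- Clear at 10,000 g for 15 minutes, then pellet membranes at 100,000 g for an hour.
- Dounce to about 5 mg/ml protein, solubilise in 1% detergent for an hour, and repeat the ultracentrifugation.
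- Bind the supernatant to beads for two hours, then wash quickly in 0.03% DDM or 0.1% digitonin. Ask your facility about detergent removal and randomised run order.

Pilot both detergents by blotting for DotL recovery before spending any runs. DDM usually extracts more, while digitonin better preserves weak contacts. If a known effector washes off in both, try mild DSP crosslinking before lysis.

Keep proteins enriched over untagged controls, normalise to DotM, and check that DotL recovery matches. Blot inputs for your best hits too, since effectors can be less stable without their adaptors.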